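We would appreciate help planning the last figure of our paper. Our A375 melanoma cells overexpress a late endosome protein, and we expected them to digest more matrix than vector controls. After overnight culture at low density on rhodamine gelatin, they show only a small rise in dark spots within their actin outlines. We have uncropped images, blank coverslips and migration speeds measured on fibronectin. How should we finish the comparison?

Reopen the uncropped images. Protease shed on vesicles can digest gelatin beyond your outlines, and that activity may have risen much more. Count outside spots blind, divide by field area minus cell area, and compare with your blanks at matched cell density. Present this beside the percentage of degrading cells and underlying spots per degrading cell, since summing compartments would hide their difference. To test whether outside spots reflect extra travel, repeat the tracking on rhodamine gelatin, because fibronectin speeds may not transfer. Claim secretion only with direct evidence of released protease.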